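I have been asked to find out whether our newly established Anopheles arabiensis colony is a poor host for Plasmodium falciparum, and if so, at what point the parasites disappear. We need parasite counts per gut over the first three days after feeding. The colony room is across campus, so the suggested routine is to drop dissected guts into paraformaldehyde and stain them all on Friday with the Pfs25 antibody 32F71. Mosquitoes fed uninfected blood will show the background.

That routine could make a good host look resistant. Paraformaldehyde seems to abolish 32F71 binding to ookinetes, and a blank uninfected gut says nothing about whether parasites would stain. The mechanism is unproven, so I will split known positive bloodmeal material and compare fixed with unfixed staining, alongside uninfected controls.

Then each stage needs its own preparation. For the bloodmeal, I will air-dry homogenate on coated slides and give it two minutes in ice-cold acetone before the antibody. For invasion, I will take blood-filled guts at 28–32 hours and trace parasites through complete, Giemsa-stained series of 2 µm sections. Early oocysts cannot wait until Friday. At 56–62 hours I will stain whole, unfixed guts with titrated FITC-32F71 in detergent-free PBS, starting with 30 minutes at room temperature, then wash and image promptly in containment.

I will also hold mosquitoes until day 10. Fewer oocysts then could reflect parasite death in this species, whereas many oocysts after blank early slides would mean that I had missed them.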